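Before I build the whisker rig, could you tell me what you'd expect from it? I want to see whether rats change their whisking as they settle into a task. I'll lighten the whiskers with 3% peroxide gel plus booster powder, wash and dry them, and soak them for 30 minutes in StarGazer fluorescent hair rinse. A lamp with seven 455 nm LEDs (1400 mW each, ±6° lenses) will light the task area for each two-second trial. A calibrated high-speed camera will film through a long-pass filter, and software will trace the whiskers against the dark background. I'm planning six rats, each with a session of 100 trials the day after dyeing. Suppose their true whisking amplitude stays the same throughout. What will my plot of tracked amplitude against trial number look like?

The signal begins with blue light reaching the dye. Seven LEDs supply at most about 10 W, or roughly 0.1 W/cm² if spread over 100 cm², and 100 trials total only 200 seconds. Each absorbed photon becomes fluorescence or heat, or occasionally destroys the dye. With typical dye absorption, each molecule would be excited roughly a few thousand times. At a rough bleaching probability of one in 100,000 to one in a million per excitation, the loss is a few percent or less. A tighter beam or a more fragile dye could raise that to tens of percent.

Dye can also leave through grooming or rubbing, but a rinse lodged in keratin should wear off over days, with most loose material gone before the session starts.

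The remaining fluorescence passes through the filter and becomes a traced line, then an angle. Brightness is discarded at this step, so a dimmer whisker gives the same angle while it remains detectable. Fading would lose the thin tip first, which could shrink an amplitude defined by endpoint travel. Changing the angle near the thick base would require losing most of the contrast against the dark background, which is unlikely with this exposure.

The plot should therefore be essentially flat, with trial-to-trial scatter and no appreciable downward drift. The rig can be built as planned, with amplitude measured as an angle over a fixed segment near the base. Brightness and traced length from the same videos will show how much tracking margin remains.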